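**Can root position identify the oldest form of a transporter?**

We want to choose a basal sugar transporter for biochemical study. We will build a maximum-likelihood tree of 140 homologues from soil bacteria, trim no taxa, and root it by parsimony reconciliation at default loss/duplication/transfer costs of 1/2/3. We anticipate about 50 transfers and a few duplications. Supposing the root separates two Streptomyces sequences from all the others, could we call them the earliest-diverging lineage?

**Best answer**

Your inference rests on the winner of a contest in which every candidate can invoke many transfers. A model with so much freedom to accommodate conflict may barely distinguish true histories from false ones. This is a plausible, untested account of why cheap transfers harm rooting.

Fifty transfers among 140 leaves is about 0.36 per leaf. At such levels, reconciliation is known to favour roots near the tips, and errors in the reconstructed tree reduce its accuracy further. A split of two against 138 is just what you might get wherever the true root lies. You couldn't call the pair basal, and might spend months characterising a recent side branch.

For reconciliation rooting, 1/2/5 is better than 1/2/3, even in frequently transferred families. Don't expect it to save this one, though, since you are far beyond the rough limit of 0.05 transfers per leaf for ordinary reconstructed trees.

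Root by minimal ancestor deviation, which works from branch lengths and is little affected by transfer, although strongly unequal rates can mislead it. Reconcile that rooted tree to confirm the transfer load. If it is high, choose your proteins using that root, even if its reconciliation cost is a few percent above the minimum.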